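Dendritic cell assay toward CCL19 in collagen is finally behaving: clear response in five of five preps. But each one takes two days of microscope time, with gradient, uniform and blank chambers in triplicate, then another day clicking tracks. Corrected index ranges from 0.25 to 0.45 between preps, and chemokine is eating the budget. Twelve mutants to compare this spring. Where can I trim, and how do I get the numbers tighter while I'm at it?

I'd cut the uniform chambers from the screen and automate the tracking. Five clear responses have validated the assay, so run two gradient chambers and one blank per genotype, taking you from nine chambers to three and from six chemokine doses to two. Bring uniform CCL19 back for hits, where separating speed from steering matters.

Image chambers together on a motorized stage, at 5x or 10x every two minutes. Reanalyze your existing movies in shorter windows, since 60 to 90 minutes once the gradient has formed may hold most of the signal. For tracking, use TrackMate with a light nuclear or cytoplasmic label, check it against your clicked tracks and confirm that the dye leaves speed unchanged. Aim for 50 to 100 cells per chamber.

Your range is unremarkable for dendritic cell preps, so the biggest gain will come from running matched wild type every session and analyzing differences within each prep. Take three or four mutants at a time, with three independent preps each in shuffled groups, then confirm hits on fresh preps. The prep is your n, and subtle defects will need more than three.

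Maturation is the likeliest source of spread, so fix the culture day, serum lot and LPS timing, and check CCR7 and CD86 by flow, which also flags mutants that simply mature badly. Next, standardize the collagen lot, setting time and distance from the source. Compare raw and corrected indices in your old data too, because subtracting a noisy control near zero only adds variance. If triplicates disagree as much as preps do, fix casting before dropping replicates.

To save CCL19, buy one bulk lot, freeze single-use aliquots with 0.1% BSA, and try your current dose against a half and a quarter. Keep the lowest that gives a full response. If cost still bites, narrower chambers need less overlay. Transwells make a cheaper first pass, but can miss defects specific to moving through collagen.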